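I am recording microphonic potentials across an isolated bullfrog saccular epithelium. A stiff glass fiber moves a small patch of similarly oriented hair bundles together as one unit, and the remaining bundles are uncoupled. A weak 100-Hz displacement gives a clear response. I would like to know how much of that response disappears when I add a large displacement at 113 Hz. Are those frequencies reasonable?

Most people would keep the two frequencies close and subtract the responses, and that is right for your preparation.

Close frequencies cause trouble in round-window recordings from an intact mammalian cochlea. There, the stronger tone saturates cells at the weaker tone's traveling-wave peak, where rapid phase rotation makes their currents largely cancel. Your fiber moves all the responding bundles together, and they share an orientation. Their currents therefore add in phase, and separating the frequencies by an octave would have no cancellation to avoid.

Alternate the weak stimulus alone with the combined stimulus. Analyze one-second windows after the onset transient, so that both frequencies complete whole cycles. Subtract the complex 100-Hz amplitude in the combined condition from that in the weak-only condition, and divide by the weak-only amplitude to express the change as a fraction.

Raise the 113-Hz displacement gradually until the change levels off. Estimate noise from half the difference between repeats, and check that the fiber's 100-Hz motion stays constant. Finish by confirming that the weak response recovers.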